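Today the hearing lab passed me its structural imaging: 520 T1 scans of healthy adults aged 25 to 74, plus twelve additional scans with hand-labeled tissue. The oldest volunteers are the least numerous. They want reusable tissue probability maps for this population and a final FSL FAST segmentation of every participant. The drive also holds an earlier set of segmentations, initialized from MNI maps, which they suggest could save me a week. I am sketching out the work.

I'll keep those earlier results only as a baseline. MNI priors can bias FAST even through initialization alone, apparently favoring white matter over gray. If I average those segmentations, I'll build part of their common error into my maps. Starting without priors is the decision that matters most.

First I'll assign age bands. Five-year and ten-year bands work about equally well, and older scans are scarce, so I'll take ten.

Next I'll bias-correct and extract each brain, then run prior-free FAST in native space, saving the partial volume maps. I need to look for repeated mistakes, such as lesions called gray matter, since those would survive averaging too.

Each band then needs a template. I'll scale its scans to one gray matter intensity, align them to MNI rigidly so that size is preserved, and take the mean. I'll alternate nonlinear registration and averaging, moving from coarse to fine, until the root mean square difference between consecutive templates flattens out.

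I'll apply each person's last transform to their partial volume maps and average gray matter, white matter, and cerebrospinal fluid separately within the band.

Finally, I'll register those priors to each member and segment again, passing the maps through `-A` and the transform through `-a`, with `-P` switched on. If they only initialize the fit, age matching may buy me nothing.

The hand-labeled scans stay outside the templates. For gray and white separately, I'll calculate Dice, 2|A∩B|/(|A|+|B|), with A the automatic mask and B the manual one, along with signed volume differences. I'll score prior-free and MNI-seeded runs the same way. I expect to beat prior-free FAST on gray matter, but perhaps not on white. The evidence is limited and mostly concerns younger adults, so I must measure our own gain. Reuse with patients or other software would need fresh validation.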